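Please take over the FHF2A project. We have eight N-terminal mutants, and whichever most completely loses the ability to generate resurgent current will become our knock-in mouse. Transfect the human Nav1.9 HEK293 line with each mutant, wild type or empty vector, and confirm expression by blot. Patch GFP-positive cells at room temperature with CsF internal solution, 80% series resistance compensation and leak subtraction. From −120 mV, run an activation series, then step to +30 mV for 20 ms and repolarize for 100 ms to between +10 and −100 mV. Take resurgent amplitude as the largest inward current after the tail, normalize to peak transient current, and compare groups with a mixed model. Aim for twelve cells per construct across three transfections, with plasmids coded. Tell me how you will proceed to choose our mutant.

Because a mouse will rest on this number, I want to know which channels carry the current being measured. Resurgent current comes from channels that open, become blocked during depolarization, and conduct again as the blocker leaves. The protocol assumes that the other channels have inactivated by the end of the 20 ms step, or close quickly afterwards.

Nav1.9 makes that assumption doubtful. It inactivates very slowly and activates at negative voltages, especially with fluoride inside. Many unblocked channels could still be open after 20 ms. On repolarization, the driving force increases, and they would carry slow tails and persistent current across much of the test range. There may be no clean interval after the tail, so the largest inward current would include channels that were never blocked.

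That could reverse the ranking. A mutant that cannot block would leave more channels open and might score as retaining resurgent current. One that blocks without releasing, or promotes inactivation, could score lowest and be chosen. Empty vector would reveal the background, but simple subtraction would not correct it, because FHF2A itself changes gating. Dividing by peak transient current would not separate these populations either.

Other concerns seem smaller. Blots and GFP selection reasonably guard against absent protein, compensation should be adequate for typically modest Nav1.9 currents, and fluoride and room temperature apply to every group. Leak subtraction removes linear current, so it leaves the central ambiguity untouched.

I am fairly sure the present measure risks selecting the wrong mutant, so I will make two changes. First, I will pilot longer conditioning steps with empty vector and wild type, choosing a duration that minimizes ordinary residual current while preserving wild-type resurgence. Second, I will score only a delayed, rising and then decaying component absent from empty-vector traces. I will choose the expressed mutant that most completely loses that component while retaining robust transient current, and nominate none if the pilot cannot separate the two controls.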